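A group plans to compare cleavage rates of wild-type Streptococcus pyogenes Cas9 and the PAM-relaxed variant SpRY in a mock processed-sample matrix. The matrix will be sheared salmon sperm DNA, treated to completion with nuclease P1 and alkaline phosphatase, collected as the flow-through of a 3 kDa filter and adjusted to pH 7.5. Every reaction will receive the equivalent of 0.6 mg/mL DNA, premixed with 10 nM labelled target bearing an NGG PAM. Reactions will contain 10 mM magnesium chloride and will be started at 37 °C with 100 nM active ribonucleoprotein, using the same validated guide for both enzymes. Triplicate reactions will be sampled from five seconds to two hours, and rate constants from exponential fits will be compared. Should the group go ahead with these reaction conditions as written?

The main concern with a DNA-derived matrix is competition. Cas9 searches DNA by sampling PAMs, and SpRY, which accepts far more of them, can be held up disproportionately by unrelated duplex DNA. At 0.6 mg/mL, intact salmon DNA could make the comparison largely one of target searching.

That DNA is no longer intact, however. Complete nuclease P1 digestion yields mononucleotides, and alkaline phosphatase converts them to nucleosides and inorganic phosphate. Nucleosides offer neither a duplex PAM nor a strand for guide pairing, so that competition has no basis here.

Carryover of the processing enzymes could damage the guide, target or label, but both proteins are far larger than the 3 kDa cutoff and should stay behind when the flow-through is collected. The same filter would retain any substantial surviving duplex fragments.

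Released phosphate does pass through and could bind magnesium. At roughly 330 g/mol per nucleotide, 0.6 g/L divided by 330 g/mol gives about 1.8 mM phosphate. Even one-to-one binding would leave 10 − 1.8 = 8.2 mM magnesium, which is ample for cleavage. Acidity from the digestion is dealt with by the adjustment to pH 7.5.

The kinetic design also holds up. Active enzyme exceeds target by 100/10 = 10-fold, supporting single-turnover exponential fits without relying on product release. Both enzymes accept NGG and share a validated guide. Sampling from five seconds to two hours should cover a fast wild-type reaction and a considerably slower variant. The enzymes need not both be saturated, because observed rate constants at the same active concentration are a fair comparison of performance in this matrix.

The group should go ahead with the conditions as written. Both enzymes are expected to cleave at close to their rates in comparable plain buffer, with wild-type Cas9 probably faster. Confidence is high that the matrix will not act as competitor DNA, although the size of the rate difference will depend on the guide and target.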